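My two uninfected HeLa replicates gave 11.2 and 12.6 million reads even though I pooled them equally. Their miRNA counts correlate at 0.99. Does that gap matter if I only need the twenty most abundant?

No, that gap doesn't matter. A difference of about 12% is normal for an equally pooled run, given small errors in quantification, pipetting and clustering, and either depth is ample for the twenty most abundant miRNAs.

Convert each sample to counts per million miRNA-mapped reads, average the two and rank them. Glance at the separate lists too, since a few dominant miRNAs can drive a high correlation. Some swapping around twentieth place is expected. Library prep captures some miRNAs better than others, so report these as the most abundant detected with your kit.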